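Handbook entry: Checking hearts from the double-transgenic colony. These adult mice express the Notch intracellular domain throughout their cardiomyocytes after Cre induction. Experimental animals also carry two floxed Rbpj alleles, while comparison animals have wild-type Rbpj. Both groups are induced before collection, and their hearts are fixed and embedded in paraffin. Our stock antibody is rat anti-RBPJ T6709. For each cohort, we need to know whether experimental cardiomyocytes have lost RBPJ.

1. **Use the stock antibody.** T6709 reports Notch activation, so ordinary resting heart looks nearly empty despite containing RBPJ and needs a total-RBPJ antibody such as D10A4. Here, Notch is forced on in the comparison cardiomyocytes, so that concern does not apply.
2. **Process both groups together.** Retrieve with heat at pH 9, block in 5% BSA, incubate with primary overnight at 4°C and add secondary for one hour at room temperature. Shared handling keeps signals comparable.
3. **Inspect the comparison hearts first.** Reports on this clone differ among labs, so confirm strong nuclear staining yourself.
4. **Score only cardiomyocytes.** Identify them with a marker raised in another host, wheat germ agglutinin and DAPI. Neighboring cells do not express the transgene and may stay pale.
5. **Calculate loss as usual.** Use 1 − (experimental positive fraction ÷ comparison positive fraction), because even intact nuclei will not all stain.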